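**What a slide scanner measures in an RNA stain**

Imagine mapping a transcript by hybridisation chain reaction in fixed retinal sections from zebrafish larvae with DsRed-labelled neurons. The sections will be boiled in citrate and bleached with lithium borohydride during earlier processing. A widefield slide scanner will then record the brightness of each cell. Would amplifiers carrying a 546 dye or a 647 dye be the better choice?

Light from different sources adds within a channel. Below saturation, a cell's red intensity is

I = B + R + S,

where B is background, R is reporter fluorescence remaining after treatment, and S is the stain.

Subtracting a treated, unstained non-transgenic sibling removes only B:

I − B = R + S.

Reading this difference as transcript therefore assumes that R is zero. Yet DsRed, like YFP, can endure both boiling and borohydride in fixed zebrafish retina. A cell can be bright with S equal to zero, and the scanner's red image cannot separate the terms.

R cannot be taken from published work, because results vary from lab to lab. To find it, make S zero by leaving out the stain. Scan your own reporter sections before treatment to locate the cells, then after the exact treatment at the planned exposure:

R ≈ I(treated, unstained reporter) − I(treated, unstained sibling).

With suitable far-red filters, DsRed contributes negligibly and the term drops out. Either dye will serve if R is indistinguishable from zero. If R is positive or unmeasured, choose 647.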